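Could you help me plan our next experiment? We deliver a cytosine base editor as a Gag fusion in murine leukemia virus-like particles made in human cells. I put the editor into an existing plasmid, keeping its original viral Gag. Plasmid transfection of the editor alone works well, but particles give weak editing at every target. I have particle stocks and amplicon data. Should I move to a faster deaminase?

Most people would change the enzyme first, but you may simply be delivering too little of it. Gag and editor are translated as one protein, so native Gag codons can restrict supply however well the editor expresses alone.

Order the fusion's Gag with human-optimized codons and identical amino acids. Keep the editor, tag, export and localization signals, and protease site. Leave the Gag-Pol helper alone.

Make both versions in parallel, using 400 ng envelope, 3,375 ng helper, 1,125 ng fusion and 4,400 ng guide plasmid per 75 cm² flask. Measure Cas9 and p30 by ELISA. Their ratio separates better loading from higher particle yield. Run dose curves, then compare several targets at a matched dose, pairing by site.

If cargo and editing both rise, supply was limiting. If cargo stays flat, check fusion expression and titrate fusion against helper. If only cargo rises, investigate guide loading, cargo release, uracil repair and the deaminase. Roughly twice the cargo is plausible, but evidence is limited to AncBE4max, so let your own comparison decide.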